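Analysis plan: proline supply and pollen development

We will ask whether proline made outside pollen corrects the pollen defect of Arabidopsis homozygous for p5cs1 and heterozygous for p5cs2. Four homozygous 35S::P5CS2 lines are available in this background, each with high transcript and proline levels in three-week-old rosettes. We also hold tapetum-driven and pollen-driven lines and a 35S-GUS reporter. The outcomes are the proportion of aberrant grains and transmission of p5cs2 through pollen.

The usual approach would keep plants unstressed and exclude lines that lose expression. Because 35S-driven P5CS can fall silent around flowering, that would favor a false negative and could exclude every line.

We will instead apply 100 mM NaCl (5.84 g per liter) twice weekly from flowering onset to completion, regardless of rosette expression. Wild type, untransformed mutant and transgenics will each have salted and unsalted groups.

Since this regime has support from only one laboratory, proline recovery will be assessed first, in at least three inflorescence samples per group and, where feasible, stage 9–10 anthers and pollen. Failed rescue will count as informative only if salted transgenics clearly exceed salted mutants and approach unstressed wild type. Salted mutants control for salt's effects on native metabolism.

Only flowers formed during treatment will be scored. Abnormal pollen in salted wild type will trigger a dose reduction, and GUS staining will check for shifted promoter activity. Crosses onto wild-type pistils will measure transmission, with 50% indicating full rescue. Pollen-driven lines will be positive controls, and conclusions about all surrounding tissues will require the tapetum lines.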